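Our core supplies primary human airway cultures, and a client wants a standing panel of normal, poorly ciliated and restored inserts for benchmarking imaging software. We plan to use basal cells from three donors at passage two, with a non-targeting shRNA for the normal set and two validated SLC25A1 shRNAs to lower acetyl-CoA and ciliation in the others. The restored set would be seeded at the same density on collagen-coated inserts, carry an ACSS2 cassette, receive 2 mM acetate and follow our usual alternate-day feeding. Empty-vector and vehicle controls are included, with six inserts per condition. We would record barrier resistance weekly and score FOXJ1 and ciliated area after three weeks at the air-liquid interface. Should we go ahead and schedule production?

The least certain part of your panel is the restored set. It replaces the blocked citrate route with a different source of acetyl-CoA, so I would ask whether that substitution works for this cell type and this outcome. Biochemistry makes it plausible and would not warn you of what actually happens. Experimental evidence in airway cultures, though still thin, indicates that SLC25A1 knockdown cells given ACSS2 and acetate tend to form even fewer cilia, despite having more acetyl-CoA overall. The reason is unsettled, with distinct metabolite pools and harm from excess ACSS2 both possible. Changing the acetate dose is therefore no dependable fix.

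Do not schedule production yet. Make a small trial batch in which an shRNA-resistant SLC25A1 construct restores the native route. Include knockdown inserts with and without your proposed cassette and acetate, because that simple comparison will expose any worsening. Judge every arm by FOXJ1 and ciliated area after three weeks. Offer a restored class only if the carrier brings back enough cilia for the client's software to distinguish it, allowing that rescue may be partial.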